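I could easily put a low yield of phosphate-linked sugar down to an unreactive sugar. In fact a very reactive one can be consumed by the solvent, pyridine, which is abundant enough to push off the activated phosphorus group. Bulkier lutidine attacks less readily.

My other reading concerns Bacillus, which can make much less of its lipopeptide products in concentrated MES buffer than in MOPS at equal starting pH. MES or a contaminant may be responsible. Either way, as with pyridine, a failure caused by the medium looks like a property of the subject.

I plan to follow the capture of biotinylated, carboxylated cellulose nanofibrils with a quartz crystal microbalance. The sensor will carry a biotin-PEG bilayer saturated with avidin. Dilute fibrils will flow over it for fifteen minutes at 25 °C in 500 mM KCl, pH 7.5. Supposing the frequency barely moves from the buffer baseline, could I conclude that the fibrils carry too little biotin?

My own unquestioned bulk ingredient is KCl. It wouldn't consume anything as pyridine does, but it could screen the attraction between negative fibrils and positive avidin. That probably explains why well-biotinylated actin covers avidin at 50 mM KCl yet hardly binds at 1 M. For cellulose at 500 mM I have only a suspicion, but enough that a flat trace shouldn't condemn the batch.

I can't count on biotin capture surviving high salt, because fibrils must first reach the linker. I'll compare 50, 150 and 500 mM KCl, each against its own baseline, checking that the fibrils stay dispersed. Each also needs a biotin-blocked avidin surface, since charge alone could hold them. If salt is the obstacle, lowering it should raise binding above that control. If the blocked surface loads heavily too, I'll repeat with neutravidin before judging the biotinylation.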